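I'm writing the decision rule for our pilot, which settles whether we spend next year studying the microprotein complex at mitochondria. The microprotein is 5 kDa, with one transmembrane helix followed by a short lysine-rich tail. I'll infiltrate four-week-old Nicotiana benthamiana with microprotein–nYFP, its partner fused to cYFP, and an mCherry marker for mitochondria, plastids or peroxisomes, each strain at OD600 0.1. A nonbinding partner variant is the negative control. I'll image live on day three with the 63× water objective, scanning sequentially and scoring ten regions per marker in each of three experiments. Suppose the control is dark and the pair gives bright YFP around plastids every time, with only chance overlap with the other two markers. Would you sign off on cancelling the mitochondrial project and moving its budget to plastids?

I'd first ask whether the plastid signal could be optical. Chlorophyll fluoresces strongly, but it would do so in your dark control too, and sequential scanning limits marker bleed-through. Mitochondria often sit against plastids, but their marker shows only chance overlap. Too much expression can force split YFP together, while too little hides real complexes. Your modest inoculum, bright pair and dark variant suggest a workable level, assuming the variant accumulates. So I would believe that these fusion proteins meet at plastids.

Whether the native microprotein goes there is less secure. One transmembrane helix followed by a short basic tail looks like a tail-anchored protein, whose destination depends on that helix, the tail's charge and their position near the C terminus. A very small addition there might be tolerated, but a long one stops it being a tail anchor at all. As written, your construct adds nYFP, typically 17 to 20 kDa, to that end of a 5 kDa protein. The piece that makes the complex visible is therefore large enough to alter its targeting, and mitochondrial and plastid outer membranes discriminate between rather similar signals.

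That makes misrouting a specific risk, though not an established outcome. A misplaced microprotein could still recruit its partner, and the essentially irreversible YFP assembly would hold it there. The nonbinding control would stay dark, and all three experiments would agree. Your proposed result thus fits both a real plastid complex and a tagging artefact, and scoring more regions cannot separate them.

So no, I wouldn't sign off, and I'm confident this pilot alone is insufficient. Add nYFP–microprotein, with the native tail left free, against the same markers and control. Write the rule so that the budget moves only if that version also gives plastid signal without mitochondrial signal, and stays put if it is mitochondrial or dark.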